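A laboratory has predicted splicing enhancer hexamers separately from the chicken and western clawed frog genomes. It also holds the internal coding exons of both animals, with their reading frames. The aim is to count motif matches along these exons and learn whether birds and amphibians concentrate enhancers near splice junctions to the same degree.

A coding base can serve both a codon and an enhancer. If enhancers gather near junctions, the amino acids whose codons build them should gather there too.

So fit frequency = a + b × distance for each amino acid, over codons 2 to 34 from each end of halved exons. Splitting leucine, arginine and serine by codon block gives 23 groups. Boundary preference makes b negative.

Next, count each group's codons across all hexamer frames and calculate z = (observed − expected) / standard deviation, against random sets drawn at genomic codon frequencies. Groups that build the motifs have high z. It follows that z and b should have a negative rank correlation, although this cannot prove function.

Prediction from the right genome does not guarantee that sign. Zebrafish RESCUE-ESE hexamers, mostly C-rich and A-poor, reverse it despite mammal-like boundaries. Such an error varies with position, so it survives division by core density.

Before scanning, therefore, check each list's sign and compare its composition with coding sequence and verified enhancers. If one fails while chicken and frog slopes agree, use a common set that passes in both.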